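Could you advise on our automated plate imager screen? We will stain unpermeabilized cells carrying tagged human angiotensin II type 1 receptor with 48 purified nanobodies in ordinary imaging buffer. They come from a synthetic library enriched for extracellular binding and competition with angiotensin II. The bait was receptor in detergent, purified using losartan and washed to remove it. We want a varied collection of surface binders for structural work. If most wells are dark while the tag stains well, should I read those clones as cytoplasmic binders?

No. Selections like yours yield nanobodies that bind the extracellular face only when a particular antagonist is present. In the structurally characterized examples, the nanobody contacts the drug as well as the receptor, and without the drug it holds too weakly to stain. A bright tag shows that receptor is there, but it cannot exclude this behavior.

1. Lay out five wells per clone: no ligand, losartan, two different antagonists such as candesartan and telmisartan, and angiotensin II. The antagonist wells matter most and can roughly triple the number of binders detected.
2. Use actual losartan, since an analog differing by one functional group can lose the binding. Keep both other antagonists, because a clone can depend on a drug it has never encountered.
3. Repeat the layout with receptor-negative cells receiving the same ligands. Include a known binder on the receptor-expressing plate.
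4. Cover the cells with 50 µL of 10 µM ligand and leave them for 30 minutes at 4 °C.
5. Add 50 µL of 500 nM nanobody, giving 250 nM, and incubate for one hour.
6. Keep the matching ligand at 5 µM in every wash, any detection reagent and the final imaging buffer.
7. Use the tag channel to select receptor-expressing cells, and compare their surface signal with the control for that same ligand.

Specific staining in any well identifies an extracellular binder. Titrate it with and without ligand to see how strongly it depends on the drug.

For a clone that is dark throughout, confirm that the ligands were saturating and the known binder stained. More nanobody, a bivalent version or permeabilized cells are then the first things to try, though none is sure to work. Take the specific binders forward and record the others as unassigned.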